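A blocker's second action can make its target look larger or smaller, depending on which way it pushes the measurement.

Gadolinium is used to measure an inward sodium leak in neurons exposed to low calcium and magnesium. It probably also blocks an unidentified outward current. Near resting voltage the two partly cancel, and the leak is underestimated.

Capsaicin is used to take sensory nerves out of blood vessel dilation. It also curtails the vessel lining's output of nitric oxide, another dilator. The losses add together, and the nerves' role is overestimated.

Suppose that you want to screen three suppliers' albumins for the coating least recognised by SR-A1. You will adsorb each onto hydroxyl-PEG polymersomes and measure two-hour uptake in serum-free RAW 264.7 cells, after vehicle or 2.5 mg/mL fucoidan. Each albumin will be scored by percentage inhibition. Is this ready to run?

The score is another one-blocker subtraction, so it will absorb any second action.

| Blocker | Target | Second action | Target appears |
|---|---|---|---|
| Gadolinium | Sodium leak | Probably blocks opposing current | Smaller |
| Capsaicin | Nerves | Lowers nitric oxide | Larger |
| Fucoidan | SR-A1 | Raises particle uptake | Smaller or absent |

The last row cannot be deduced from the others. It is an unexplained property of this system that saturating fucoidan stimulates uptake of bare polymersomes across surface types. A recognised albumin could therefore score zero.

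Before running, add bare particles, with and without fucoidan, to every biological replicate, and wash the cells to remove serum. Subtract cell-only background and calculate R, the median fluorescence with fucoidan divided by that with vehicle. Compare each coated R with the bare R. Where bare uptake rises, treat zero inhibition as possible hidden blockade, and check that albumin by SR-A1 knockdown before choosing it.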